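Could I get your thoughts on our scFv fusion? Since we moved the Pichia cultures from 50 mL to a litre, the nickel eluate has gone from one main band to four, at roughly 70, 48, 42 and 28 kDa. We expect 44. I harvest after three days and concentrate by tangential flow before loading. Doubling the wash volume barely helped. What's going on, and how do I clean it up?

My best bet is proteolysis in a less well aerated culture, plus variable glycosylation. The 28 kDa band fits linker cleavage, 42 and 48 could be your fusion without and with glycan or retained pro-peptide, and 70 is either a host protein or a heavily glycosylated precursor.

Run a reducing anti-His blot of supernatant, retentate and eluate, including eluate treated with PNGase F. Bands that shift are N-glycosylated, while His-negative ones are host proteins or fragments lacking the tag. Then work in this order.

1. If 28 is already in the supernatant, split the litre among baffled flasks at most a fifth full. Induce at 20 to 25 °C and pH 6 with 1% casamino acids, and harvest at 48 hours.
2. If it appears during concentration, work cold, add 1 mM PMSF and load the same day.
3. If 70 is a host protein, diafilter into binding buffer with 20 mM imidazole and use less resin. Extra washing won't remove tagged fragments.
4. If 48 collapses with PNGase F, accept it if it binds normally, or remove the glycosylation site.

For the current batch, Superdex 75 should remove much of the 70 and 28, though separating 42 from 48 is a job for ion exchange. Persistent clipping would justify a new linker or a protease-deficient strain such as SMD1168H.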